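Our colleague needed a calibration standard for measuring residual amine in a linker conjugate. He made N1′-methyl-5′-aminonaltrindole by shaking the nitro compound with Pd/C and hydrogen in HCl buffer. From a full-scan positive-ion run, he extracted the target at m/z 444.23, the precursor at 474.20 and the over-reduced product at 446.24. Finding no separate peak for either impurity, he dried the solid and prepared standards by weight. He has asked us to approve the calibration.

Review: Approval should wait, because those three searches would miss a chlorinated amine. Hydrogenation in HCl can introduce chlorine into a phenolic morphinan, probably on the phenol ring, although these conditions are better known for removing it. Any such material in the weighed solid would make the standards weaker than their labels and the reported sample concentrations too high.

He should reopen the run and extract the target mass plus 33.96, which is m/z 478.19. A coeluting signal at 480.19, about one-third as intense, would indicate one chlorine. The pair should normally be resolved from the target. He should stay in positive mode, since negative-mode chloride adducts can imitate this pattern, and inspect the whole chromatogram for other products.

This chemistry is documented for only one related substrate, with no established extent, so no correction factor can be assumed. If the byproduct is present, he should purify the solid or remake it from the free base using acetic acid in place of HCl. He should then establish its content and prepare fresh standards.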